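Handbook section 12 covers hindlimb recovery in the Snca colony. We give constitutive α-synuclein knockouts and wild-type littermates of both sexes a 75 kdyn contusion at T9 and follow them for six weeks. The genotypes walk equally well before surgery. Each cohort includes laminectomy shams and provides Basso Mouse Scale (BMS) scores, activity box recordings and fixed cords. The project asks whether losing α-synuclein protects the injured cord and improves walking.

Include an acute dopamine agonist challenge in every cohort. Knockouts can finish about two BMS points below controls despite retaining more axons, probably because injury exposes a weakness in descending dopamine drive. Shams cannot show a deficit that needs injury to emerge, and activity can stay normal.

1. **Score without drug before surgery, on days 1 and 3, and weekly from day 7.** Only these scores enter the recovery curve, so that it reflects unaided walking.
2. **On days 7 and 14, score both genotypes, then inject SKF-81297 at 1 mg/kg intraperitoneally.** This D1/D5 agonist bypasses dopamine release and tests what surviving circuits can do. Pilot 0.1 to 2 mg/kg if the model changes.
3. **Randomize some mice to vehicle where possible.** They control for retesting and lasting drug effects.
4. **Have the same blinded raters rescore at 15 minutes.** Record plantar stepping (BMS of at least 4), because a small gain can cross that threshold.
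5. **Record movement time for 10 minutes with and without drug.** General stimulation could otherwise pass for rescue.
6. **Subtract each mouse's pre-injection score from its post-injection score.** Compare genotypes, testing the genotype-by-treatment interaction if you used vehicle. A transient gain confined to knockouts, without extra activity, suggests surviving circuits that lack drive. Equal gains suggest nonspecific facilitation. No gain leaves damage, dose and other transmitters unresolved.
7. **Judge protection by counting axons and neurons out to about 600 µm from the epicentre.** Counts can differ when white matter area does not. Analyse by sex, since neuron sparing may be limited to males.

Evidence for the challenge is thin, and rescue shows reversibility without proving dopamine deficiency. Controls that already step have less room to improve, so consider adding some with similarly low scores. Any therapeutic claim needs a separate test of temporary suppression after injury.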